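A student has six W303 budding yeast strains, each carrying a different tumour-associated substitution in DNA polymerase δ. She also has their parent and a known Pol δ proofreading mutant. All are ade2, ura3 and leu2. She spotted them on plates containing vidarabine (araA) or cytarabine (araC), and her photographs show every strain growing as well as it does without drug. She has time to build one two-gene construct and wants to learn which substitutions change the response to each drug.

**1. Most people would first borrow from labelling strains and pair the transporter hENT1 with a broad kinase such as human deoxycytidine kinase (DCK). Why is that a poor use of her two genes?**

On suitable defined medium, yeast already takes up enough of both drugs. The main bottleneck is adding the first phosphate. DCK handles araA relatively poorly, and yeast's own adenosine kinase gives no useful sensitivity. That design spends a gene on dispensable transport and risks weak araA activation, although the size of any shortfall is unknown.

**2. What should she build, and what should she grow it on?**

She should use two human kinases, adenosine kinase (ADK) for araA and DCK for araC, with no transporter. She integrates one construct at LEU2, placing ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator.

Her defined medium should lack thiamine, adenine, uracil and leucine, so she must repair ade2 and ura3 separately. Omitting thiamine may derepress native transporters, though that is an inference. She cannot assume that uptake suffices on rich medium.

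**3. How does she make the comparison trustworthy?**

She titrates each drug, starting around 10–20 μM, on the engineered parent, a kinase-free control and the engineered proofreading mutant. She spots threefold dilutions and follows growth for five days. That starting range applies to strains that also carry hENT1 and thymidine kinase, so hers may need different doses. She compares her variants at a dose that spares the parent but inhibits the proofreading mutant.

She blots for both kinases throughout the panel, because unequal expression can mimic a replication phenotype. She also includes gemcitabine, which should inhibit the parent and proofreading mutant about equally. She adds hENT1 if sensitivity stays weak despite confirmed expression.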